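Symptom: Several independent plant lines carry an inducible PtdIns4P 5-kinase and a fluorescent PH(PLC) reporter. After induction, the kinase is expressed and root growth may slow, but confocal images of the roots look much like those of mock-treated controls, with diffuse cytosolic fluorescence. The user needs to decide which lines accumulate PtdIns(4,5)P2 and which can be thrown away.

The only evidence against these lines is that PH(PLC) has not moved. In Arabidopsis roots, it can stay cytosolic through a massive rise in PtdIns(4,5)P2, for unresolved reasons. Other sensors and species need their own checks. Discard nothing on these images.

Remedy: Assay every line and its parent, with and without inducer, using at least three replicates of three seedlings about six days old. Give each sample 10 µCi of ³²P-orthophosphate for roughly 20 hours. Run the extracted lipids on thin-layer plates and phosphorimage them. Divide the PtdInsP2 and PtdInsP signals by total labeled phospholipid, and work out induced/mock changes in each and in PtdInsP2/PtdInsP. Retain lines with parent-like baselines in which PtdInsP2 and the ratio consistently outrise the parent's. A doubling is a provisional guide.

Confirmation: Look for the PtdIns4P reporter PH(FAPP1), in a separate color, to leave the plasma membrane. This supports activity but cannot rank lines.

Cautions: Avoid screening with brefeldin A, which disturbs trafficking. Whole-seedling extracts dilute local changes, and standard plates do not separate isomers.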